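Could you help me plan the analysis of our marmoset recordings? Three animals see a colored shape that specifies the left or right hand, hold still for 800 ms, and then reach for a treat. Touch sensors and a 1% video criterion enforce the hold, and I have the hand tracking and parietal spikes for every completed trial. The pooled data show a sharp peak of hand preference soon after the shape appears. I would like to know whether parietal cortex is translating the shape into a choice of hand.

Trials that pass a 1% stillness criterion can still contain tiny movements that depend on the instruction. Their commands or sensory feedback can resemble a choice signal, and pooling lets one marmoset supply the whole peak.

Start by expressing each hand's position relative to its value before the shape appeared. For each animal separately, train a linear discriminant classifier to predict the instructed hand from motion in completed trials, covering both the cue and the hold. Compare its cross-validated accuracy with the accuracies you get after shuffling the labels. Then plot each hand's trace beside that animal's neural tuning, because just one hand may twitch.

Now see which animals have the peak. If it appears where motion decodes at chance, your interpretation has passed this check, although excluding isometric contraction takes electromyography. If it appears only where motion reveals the instruction, report it as possibly movement-related and base claims about choice on the remaining animals. A pattern across three marmosets would be suggestive, but it would not prove that movement caused the peak.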